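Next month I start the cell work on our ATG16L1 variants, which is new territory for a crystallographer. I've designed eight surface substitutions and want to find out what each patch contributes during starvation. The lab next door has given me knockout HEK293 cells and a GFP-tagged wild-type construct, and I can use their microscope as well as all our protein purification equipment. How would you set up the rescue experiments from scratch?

I'd make stable pools expressing each variant at near-endogenous levels and compare their starvation-induced LC3 lipidation. Transient transfection is fine for checking constructs, but excess ATG16L1 can itself inhibit autophagy or hide a weak binding defect.

Spend the first few weeks getting wild type to rescue. Test for mycoplasma, freeze stocks, and ask for the parental line. Confirm that the knockout lacks ATG16L1 and LC3-II, and sequence the plasmid, since isoform numbering may differ from your structure. Use N-terminal GFP in a lentiviral vector with a modest promoter, infect under 30% of cells, and sort for matched low expression. PiggyBac works well if you lack viral approval. Your controls are parental cells, GFP alone, wild type and a known defective variant, such as the WIPI2-binding mutant E226R/E230R.

At about 70% confluence, give cells two hours in full medium or EBSS, each with and without 100 nM bafilomycin A1. Wash twice before starving, and coat with poly-D-lysine because HEK293 cells lift easily. Run about 20 µg of fresh lysate on a 15% gel, transfer to 0.2 µm PVDF and probe for LC3B, checking ATG16L1 and p62 on a lower percentage gel. Flux is the LC3-II gained with bafilomycin, normalised to total protein. Do three independent experiments with wild type on every gel. If partial defects are hard to resolve, HaloTag-LC3 processing is more quantitative.

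Next, image GFP, WIPI2 and LC3 in fixed cells, counting puncta blind in at least fifty cells per condition per repeat. WIPI2 puncta without ATG16L1 suggest failed recruitment, while ATG16L1 puncta without lipidation suggest a later defect. A diffuse variant may still be thinly spread on membranes, so before assigning its patch to membrane binding, compare it with wild type in membrane and soluble fractions from identically starved cells. Follow up with GFP pull-downs for ATG12-ATG5, WIPI2 and FIP200.

Meanwhile, purify the variants in your crystallography construct and check folding and oligomeric state, so that you can attribute defects to the surface itself. Expect WD40 patches to look normal, as that domain is largely dispensable during starvation. Test those with 100 µM monensin for an hour, which drives WD40-dependent lipidation.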